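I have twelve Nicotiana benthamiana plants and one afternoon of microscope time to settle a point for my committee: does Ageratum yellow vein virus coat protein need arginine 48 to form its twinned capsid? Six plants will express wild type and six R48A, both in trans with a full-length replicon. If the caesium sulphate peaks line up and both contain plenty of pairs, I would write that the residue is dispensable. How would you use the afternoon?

Spend it photographing the junction within each pair, and accept as geminate only those divided by a straight line across their full width. In your system, R48A bands like wild type and makes abundant doubles, two isometric shells side by side, with no detectable geminates. Density mainly reflects composition, so your proposed test would pass a defective mutant.

Beforehand, purify both samples identically and dialyse their peak fractions. Leave 10 μL on glow-discharged formvar/carbon grids for 5 minutes, give three water washes of 15–20 seconds each, and stain for 15 seconds in 2% uranyl acetate. Blot and air dry.

Have someone code the images before you score them. Wild type also makes many doubles here, but should show true geminates among them. A session with no straight junctions in either sample means that the preparation needs troubleshooting.

Expect those junctions in wild type alone. On that result, tell your committee that R48A has an interface defect, and show the two sets of close-ups together.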